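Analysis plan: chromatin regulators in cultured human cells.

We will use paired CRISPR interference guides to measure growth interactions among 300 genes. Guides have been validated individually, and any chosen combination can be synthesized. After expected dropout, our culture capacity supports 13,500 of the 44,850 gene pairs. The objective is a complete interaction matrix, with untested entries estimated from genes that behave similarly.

Library design. We will draw 47 reference genes at random and pair each with every other gene, including one another. This takes 47 × 253 + 47 × 46/2 = 12,972 pairs, leaving 528 for random validation pairs outside the panel.

Rationale. Recognizing similar genes depends on partners tested with both. Under scattered sampling, their number falls with the square of coverage, to about 300 × 0.3² = 27 here. The panel supplies 47, which is the likely reason this layout can predict better once half the matrix is missing.

Imputation. Neighbors will be ranked by Euclidean distance, adjusted for the number of shared partners. Linear regression will predict each pair from 35 measured scores: each gene against the other's five nearest available neighbors, plus 25 between the two neighborhoods.

Evaluation. We will correlate predictions with validation scores excluded from all distances, features and fitting. Genes unlike any panel member may be predicted poorly. Support for this design varies among laboratories, so before ordering, the analyst should repeatedly mask a comparable dense map, if available, to 30% coverage under both layouts.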